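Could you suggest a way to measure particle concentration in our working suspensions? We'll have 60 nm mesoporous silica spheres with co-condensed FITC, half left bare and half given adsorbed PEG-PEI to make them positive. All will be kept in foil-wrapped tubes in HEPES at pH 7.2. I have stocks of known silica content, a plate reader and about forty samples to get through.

Most people would worry about bleaching during storage, but your foil takes care of that. I'd look instead at the fact that only one group has something added right beside its label. When a treatment acts on the source of a signal, equal amounts stop giving equal readings. Microbiologists meet this when oxidants make a promoter's response look too small, probably by damaging the reporter enzyme or hindering its production.

Your polymer can likewise suppress fluorescein, so a shared calibration would make the coated suspensions seem too dilute. You couldn't deduce that from the positive charge, which suggests brightening. Yet PEG-PEI leaves these particles roughly 5 to 20 times dimmer in neutral buffer, possibly by holding protons near the dye.

That range is thinly supported, so measure your own blank-subtracted coated-to-bare ratio at equal silica concentration. For the forty samples, add NaOH to 1 M and rock overnight to release the dye. Excite at 490 nm and read at 520 nm, using standards made from each formulation's stock and digested in the same medium.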